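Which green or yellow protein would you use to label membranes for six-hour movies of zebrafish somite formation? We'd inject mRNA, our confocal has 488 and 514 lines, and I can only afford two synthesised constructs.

I'd use mStayGold, and make mNeonGreen the second construct. Over six hours of repeated stacks, bleaching is likely to be your main limit, and mStayGold is very photostable and well suited to 488. mNeonGreen fades faster, but it matures quickly, is well established in zebrafish and works with either line, so it's good insurance.

1. Give both the same membrane anchor, either a C-terminal HRas CAAX motif or an N-terminal Lyn tag, with a short flexible linker. Specify mStayGold itself, because the original StayGold is a dimer and the other monomers, E138D and mBaoJin, tend to be dimmer in embryos.

2. Order them codon-optimised for zebrafish, with a Kozak sequence, in pCS2+. Linearise with NotI, after checking that the insert has no site, and make capped SP6 mRNA. Store single-use aliquots at −80 °C.

3. Inject about 1 nl at the one-cell stage, comparing 25, 50 and 100 pg. Keep the lowest dose that gives clear outlines and normal somites.

4. Mount at around 10 to 11 hpf in agarose wells or about 0.3% low-melting agarose, leaving the tail free to extend. Hold the temperature near 28 °C, since it sets the pace of segmentation, and add tricaine before twitching begins at about 17 hpf.

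5. Start with 488 excitation, detection from 495 to 550 nm, 1.5 to 2 µm steps and a stack every two to three minutes. Leave room in the field for the axis to lengthen.

Compare the two in siblings for the full six hours, starting at the same power and adjusting each to give equally good starting images. Despite its published brightness, mStayGold only about matches mNeonGreen in day-old embryos, and the balance may differ in your younger ones. Choose on the last frames, and check somite counts against unimaged embryos.

If you need to image alongside a CFP marker, mNeonGreen at 514 is the better choice. Before ordering, check Addgene and neighbouring labs for membrane mNeonGreen. If you find it, spend the spare synthesis on membrane mScarlet3, provided you have a 561 line, or on a yellow mGold2 variant. These bleach much like mNeonGreen but are brighter at 514, so you can extend a movie by lowering the power.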